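Repression models are meant to predict how far an engineered E. coli gene can be turned down. I read that T7 promoters keep working even with saturating repressor, possibly because polymerase slips in after DNA replication. Stronger promoters leave more output.

A mutant of TAPBPR, a helper for immune display proteins, makes a similarly poor zero. It can't bind their folded form, yet when overproduced it still gets them to the cell surface, probably by assisting unfinished ones. The mechanisms differ, but both things act while labelled inactive.

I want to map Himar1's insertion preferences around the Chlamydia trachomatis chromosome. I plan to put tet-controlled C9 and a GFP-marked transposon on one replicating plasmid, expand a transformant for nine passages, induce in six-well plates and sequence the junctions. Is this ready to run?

I am counting on nine passages of inactivity, and even a small cost multiplies over that time. My uninduced cassette is the repressed promoter or the disabled helper, with hyperactivity magnifying what remains. C9 transformants in Chlamydia can be unobtainable or fade during passage, probably through premature transposition. I could lose the strain before mapping anything. I couldn't have deduced that, since C9 works with brief expansion on temperature-sensitive plasmids in other hosts.

So I need the strongest enzyme that this host will keep for the whole job. I'll rebuild with E137K under tet plus theophylline riboswitch control, which survives passage and still inserts. Before mapping, I'll follow it beside empty vector through nine selective passages, then sequence both induced and uninduced cultures.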